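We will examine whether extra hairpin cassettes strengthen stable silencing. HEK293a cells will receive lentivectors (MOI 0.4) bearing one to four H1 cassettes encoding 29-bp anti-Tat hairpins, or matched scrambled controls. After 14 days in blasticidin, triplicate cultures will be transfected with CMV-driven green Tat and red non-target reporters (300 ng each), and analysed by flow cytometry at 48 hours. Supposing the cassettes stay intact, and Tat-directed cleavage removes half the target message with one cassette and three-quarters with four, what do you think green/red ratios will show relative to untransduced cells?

Each H1 cassette produces a hairpin that Dicer processes into guides, which direct Argonaute to cleave messages containing the Tat sequence. Cleavage of the green reporter's message lowers green protein production roughly in proportion. The red reporter lacks the target, so dividing by red corrects for transfection efficiency and for general changes in CMV-driven expression.

At an MOI of 0.4, about a third of the cells are initially transduced, and roughly four-fifths of those carry one integration. Fourteen days in blasticidin should remove the rest of the population, so the comparison is mainly between single vector copies bearing different numbers of cassettes.

Fluorescent proteins are long-lived, which raises the question of whether 48 hours is enough for the signal to reflect the loss of message. That would matter if green protein had accumulated before silencing began. Here the hairpins have been expressed for two weeks when the reporter arrives, so there is no earlier pool to decay. Green protein is made from the reduced supply of message from the outset, and its stability will not hide the knockdown.

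With untransduced cells set to 1, **the green/red ratio should be about 0.5 with one cassette and about 0.25 with four**. Two and three cassettes will most likely fall between those values, although triplicates may not resolve every neighbouring pair. Scrambled controls should stay near 1 at every cassette number, and red fluorescence should be broadly similar across the lines.

The design suits the question. A falling ratio in the anti-Tat series alongside a flat scrambled series would show that extra cassettes strengthen stable, sequence-specific silencing, with four cassettes leaving half as much target expression as one.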